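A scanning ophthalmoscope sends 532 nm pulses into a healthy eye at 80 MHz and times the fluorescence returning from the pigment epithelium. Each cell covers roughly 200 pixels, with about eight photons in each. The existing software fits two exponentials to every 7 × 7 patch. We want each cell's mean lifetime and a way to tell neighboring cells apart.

Counts are Poisson, with means proportional to a₁exp(−t/τ₁) + a₂exp(−t/τ₂), blurred by the instrument. Adding a cell's interior histograms preserves this shape while filling sparse late bins. Fit that sum by maximum likelihood, obtaining τm = a₁τ₁ + a₂τ₂, where a₁ + a₂ = 1.

Better tail sampling may explain why τm typically exceeds patch estimates. Counts and estimator matter, and laboratories report mixed results, so measure the offset by fitting your recordings both ways.

Amplitudes and lifetimes still trade off, making each unstable. Therefore, compare cells by phasors, the fit-free photon averages of cos(ωt) and sin(ωt), with ω = 2π × 80 MHz.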